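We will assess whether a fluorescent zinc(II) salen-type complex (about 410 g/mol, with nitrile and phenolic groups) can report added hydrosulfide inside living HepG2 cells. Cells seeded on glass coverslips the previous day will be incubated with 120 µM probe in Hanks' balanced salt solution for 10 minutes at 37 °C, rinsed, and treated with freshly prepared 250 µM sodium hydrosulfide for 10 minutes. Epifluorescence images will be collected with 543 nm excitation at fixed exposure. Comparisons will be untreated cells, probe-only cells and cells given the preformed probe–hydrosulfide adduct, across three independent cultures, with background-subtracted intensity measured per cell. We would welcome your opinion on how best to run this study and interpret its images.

The probe itself deserves attention first, since 120 µM of a lipophilic zinc complex could stress cells or release zinc. To mislead, however, it would have to cause substantial injury within about twenty minutes. Loading is brief and followed by a rinse, and the zinc is held by a tetradentate ligand, so this is unlikely. Normal morphology and exclusion of a spectrally separate viability dye would adequately confirm it.

Hanks' solution and the rinses also do more than carry reagents. Phosphate could coordinate the zinc, and a further incubation could wash out probe. Phosphate is below 1 mM, however, and hydrosulfide is a strong ligand for zinc, so modest signal loss is more plausible than a false response. Giving probe-only cells the same solvent and a matching ten-minute buffer incubation accounts for both.

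Sodium hydrosulfide is alkaline and escapes as hydrogen sulfide. At 250 µM it should barely shift the pH of properly buffered medium, and fresh solution in a covered dish should retain plenty for ten minutes. The neutral form crosses membranes readily.

The study can therefore run essentially as planned, with identical timing and exposure and with focusing done in transmitted light. Untreated cells define autofluorescence, probe-only cells give the baseline including endogenous thiols, and the preformed adduct shows whether the product is visible in cells, although its different uptake prevents its use as a calibration. A consistent intracellular increase over probe-only cells, resembling the adduct signal, supports qualitative reporting of added hydrosulfide in living cells. It would not establish a concentration or sensitivity to endogenous levels.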